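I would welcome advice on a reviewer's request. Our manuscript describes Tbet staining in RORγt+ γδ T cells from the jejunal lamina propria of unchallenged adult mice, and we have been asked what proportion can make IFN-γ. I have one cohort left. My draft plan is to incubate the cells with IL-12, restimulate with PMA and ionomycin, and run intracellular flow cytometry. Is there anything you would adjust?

Make IL-23 your main priming cytokine. IL-12 would give the reviewer too low a proportion, chiefly by failing to elicit many of the cells that produce IFN-γ together with IL-17A. Despite their Tbet, these cells keep a type 3 identity, which probably explains their preference. Omitting priming would reveal almost nothing.

Culture each suspension at 37°C in complete medium containing 40 ng/mL mouse IL-23. Withhold monensin until 3 hours have passed, then add it as GolgiStop at 1 µL/mL, along with PMA at 50 ng/mL and ionomycin at 750 ng/mL. Harvest into cold PBS 3.5 hours later. Stain for viability and surface markers, then intracellularly for RORγt, IFN-γ and IL-17A.

Keep your IL-12 condition, at 20 ng/mL, as a parallel arm, because the size of its shortfall is not well established. Include unprimed stimulated cells and monensin-only cells too.

Express IFN-γ+IL-17A+ and IFN-γ+IL-17A− cells as percentages of live RORγt+ γδ T cells, subtract their monensin-only backgrounds, and give the reviewer both values, their sum and the stimulation conditions.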